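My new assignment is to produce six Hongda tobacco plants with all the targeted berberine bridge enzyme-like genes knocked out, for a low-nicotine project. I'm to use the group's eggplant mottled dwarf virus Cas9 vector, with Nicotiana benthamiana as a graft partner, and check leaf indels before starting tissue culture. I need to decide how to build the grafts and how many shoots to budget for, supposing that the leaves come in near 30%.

My instinct is to put Hongda on top and let the growing tip pull in virus. But with a phytoene desaturase guide, tobacco underneath gets about three times the leaf editing. That ratio isn't established for my targets, but Hongda rootstocks do edit efficiently at these genes, so Hongda goes below.

I'll wedge-graft at six to eight weeks in the insect-proof room. After seven days at 27°C, 80% humidity and continuous light, I'll change to 25°C and 16-hour days and rub sap onto two N. benthamiana leaves. Roughly a month later, I can sequence young, symptomatic Hongda leaves and put discs on Murashige and Skoog medium with 1 mg/L benzylaminopurine.

Six divided by 0.30 is 20 shoots, which is too optimistic. Only about 15% would be edited at all, half the leaf figure, and complete knockouts call for at least tripling to 60. Infection might hinder regeneration, but that's unproven, so I won't count on antivirals.

I'll budget for 60 or more, test for virus, genotype every target copy, and reset the total after the first 20–30.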